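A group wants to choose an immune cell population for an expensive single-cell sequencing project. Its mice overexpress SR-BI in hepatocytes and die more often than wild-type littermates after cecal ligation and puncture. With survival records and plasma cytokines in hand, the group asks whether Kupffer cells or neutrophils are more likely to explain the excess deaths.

That choice presupposes an immune cause, so consider how the deaths arise. Survival requires corticosterone, which mouse adrenals make from cholesterol supplied largely by HDL. Excess hepatic SR-BI probably diverts this supply. Adrenals that barely express the transgene can therefore start almost without lipid and respond weakly to sepsis.

The survival gap thus mixes hormonal and other effects. Separating them requires replacing the hormones, with steroid and vehicle arms in both genotypes. For each genotype, define:

R = survival with steroids − survival with vehicle.

Taking the gap as wild-type minus transgenic survival gives:

Vehicle gap − steroid gap = R(transgenic) − R(wild-type).

A negative R(wild-type) shrinks the gap without saving any transgenic. Only a positive R(transgenic) shows rescue.

Because steroids also dampen inflammation, confirm that rescue accompanies reduced cortical Oil Red O staining and septic corticosterone below wild-type levels. Evidence across lines is sparse, so measure both locally. If all three agree, pursue the adrenal contribution before buying sequencing. Absent rescue, other mechanisms deserve priority.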